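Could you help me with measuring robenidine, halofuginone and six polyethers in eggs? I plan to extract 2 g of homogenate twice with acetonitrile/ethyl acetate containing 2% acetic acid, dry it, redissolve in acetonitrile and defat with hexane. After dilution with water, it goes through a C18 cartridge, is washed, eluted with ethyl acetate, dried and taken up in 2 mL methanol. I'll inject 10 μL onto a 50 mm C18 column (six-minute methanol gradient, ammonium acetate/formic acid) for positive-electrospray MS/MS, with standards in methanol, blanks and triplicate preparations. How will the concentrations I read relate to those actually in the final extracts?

Reading an extract against standards in methanol assumes that each drug gives the same signal in both. In electrospray, that depends on what else leaves the column at the same moment, so the question is how clean these extracts will be.

Egg yolk is rich in phospholipids, and acetonitrile/ethyl acetate will extract a good share. Hexane removes triglycerides well but polar lipids less completely. The C18 cartridge then retains those lipids alongside your drugs, and ethyl acetate can elute some with them. With 2 g ending up in 2 mL, each injection carries the surviving material from about 10 mg of egg, and a six-minute gradient on a short column offers little separation from it.

The polyethers elute late, where phospholipids also tend to appear, and their signal depends on the balance of sodium and ammonium adducts, which the matrix can shift. Halofuginone and robenidine elute earlier among different co-extractives. Errors of tens of percent are plausible, although their size cannot be predicted for each drug. Your blanks will reveal contamination or interfering peaks but not suppression, and triplicates will share the bias and may agree very well.

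To measure it, spike finished blank egg extracts from several sources and compare their calibration slopes with those in methanol. Then calibrate in blank extract, adding isotope-labelled internal standards where available, or use standard addition if eggs differ substantially. Spiking before extraction addresses the separate question of recovery.

With methanol standards alone, you cannot take the readings as the true concentrations in the extracts. They are likely to be biased by a different amount for each drug, most often low through suppression, though some may read high.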